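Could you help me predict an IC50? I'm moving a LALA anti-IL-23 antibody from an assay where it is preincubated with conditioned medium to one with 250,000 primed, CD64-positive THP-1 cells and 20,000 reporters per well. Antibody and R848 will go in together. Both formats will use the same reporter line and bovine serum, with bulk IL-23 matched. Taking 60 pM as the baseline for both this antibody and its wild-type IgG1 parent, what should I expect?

The obvious concern is that the cells will simply make more IL-23 than you used before, but your matching takes care of that. What it leaves unmatched is delivery: one assay presents the whole target beforehand, and the other releases it gradually, right next to the cells that detect it.

An average over the well says little about the short path between a secreting cell and its neighbour. Concentrations there are probably higher, and a new molecule may reach a receptor before anything in solution catches it. More inhibitor would then be needed for the same effect.

In your wells, that path runs from THP-1 cell to reporter, and the LALA antibody has to guard it from solution. A forecast of 60 pM will be too optimistic, and could make a normal result look like a bad batch.

Expect roughly 600 pM for LALA, with 300 to 1,200 pM as a planning range. Expect the parent to remain around 60 pM. Its Fc can bind CD64 on the producers, which appears to cancel the added difficulty without making it any more potent than it was in the premix. Those sizes are particular to this system and rest on limited evidence, so leave plenty of room. Run both antibodies through twelve threefold dilutions from 100 nM, and read at the peak of an antibody-free time course, around 16 hours. Fit four-parameter curves and compare each with its own conditioned-medium baseline.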